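A kidney physiologist would naturally assume that calcium dye injected under the organ's capsule reaches all the tubules nearby. Yet proximal tubules light up while collecting ducts stay nearly dark and seem unresponsive. Poor access is the probable reason, and delivery through a fine pipette helps.

Someone purifying RNA from sputum might equally trust a DNA-removal column. Bacterial DNA gets through anyway, probably sheltered in bacteria that the buffer fails to burst. Breaking them with beads first solves the problem. What links the cases is that a sound reagent apparently never meets part of its target.

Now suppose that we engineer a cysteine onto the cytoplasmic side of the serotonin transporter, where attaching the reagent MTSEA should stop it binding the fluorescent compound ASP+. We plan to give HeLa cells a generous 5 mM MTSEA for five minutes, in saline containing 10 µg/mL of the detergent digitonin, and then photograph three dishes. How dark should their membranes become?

Once again, success depends on passage through a surrounding layer, and anything beyond reach will appear immune. The cell membrane is our counterpart of the kidney tissue or bacterial wall, and unmodified transporters will go on binding. At this detergent dose, expect a substantial glow, perhaps more than half the original. All three dishes could agree and still persuade us, wrongly, that the modified protein works.

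MTSEA is supposed to cross membranes, but even millimolar doses can inhibit only partly when cells are insufficiently permeabilised. The answer is a gentler opening than beads provide, because the membrane must remain measurable. Step the digitonin from zero to beyond 25 µg/mL, trying 1 µM to 5 mM MTSEA at each step. Judge every result against cells given that detergent dose alone, and make sure that these still bind ASP+ at their edges. Interpret the dimming at the lowest dose where it is maximal.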